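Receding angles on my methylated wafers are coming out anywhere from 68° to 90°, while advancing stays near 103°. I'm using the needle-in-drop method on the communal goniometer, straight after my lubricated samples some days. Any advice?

My best bet is oil carried over from your lubricated samples. Patchy contamination can shift the receding angle while barely affecting advancing. Use your own syringe and a fresh needle, clean the stage and tweezers, and measure dry wafers first.

To check, rinse a wafer with toluene, then isopropanol, and measure it before and after a lubricated session. A pendant water drop reading well below 72 mN/m also indicates contamination.

If scatter persists, suspect technique, since small drops distort around the needle. Grow the drop to 30 µL or more, withdraw at about 0.05 to 0.1 µL/s, and read only while the edge moves.

Low values that recur at the same spots after cleaning suggest patchy methylation, so recoat with fresh silane.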